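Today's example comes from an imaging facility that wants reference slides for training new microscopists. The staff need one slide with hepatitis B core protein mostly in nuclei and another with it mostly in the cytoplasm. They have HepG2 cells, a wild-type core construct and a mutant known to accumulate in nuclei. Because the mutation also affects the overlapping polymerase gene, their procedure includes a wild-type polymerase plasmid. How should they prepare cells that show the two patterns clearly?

Above all, keep the polymerase plasmid below one-fifth of the core plasmid's mass. If you use 1,400 ng of core, stay under 280 ng, perhaps at 175 ng, on both slides.

Why so little? You might prefer to add plenty and reach every cell. But polymerase tends to retain core outside the nucleus, so your nuclear reference could end up looking mixed.

Now, can you assume wild type will provide the cytoplasmic slide? You cannot. It can be substantially nuclear during the first day or two, or at low expression, and becomes cytoplasmic as it builds up. Survey a few doses and fixation times. Then prepare both slides with the same dose, time and antibody, and blot parallel wells to see that core levels are comparable.

Remember that one-fifth is a rule of thumb from Huh7 cells, with no published dose-response curve behind it. In HepG2, test the mutant at a fixed dose while stepping polymerase down to zero, replacing it with empty vector. If more cells show nuclear core, go lower.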